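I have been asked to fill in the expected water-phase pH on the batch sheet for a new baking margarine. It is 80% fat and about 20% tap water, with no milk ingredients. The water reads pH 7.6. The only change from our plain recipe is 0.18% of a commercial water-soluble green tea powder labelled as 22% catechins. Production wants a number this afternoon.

I should enter a provisional pH of about 4.3 and check it by dissolving our powder in plant water at 9 g/L, the dose divided by the water fraction. Catechins, with pKa values near 8, would suggest pH 6 to 7, but that ignores 78% of the powder. Suppliers may add acid to keep catechins stable, and a few percent could exhaust our water's bicarbonate, leaving that estimate two or more units too high. The evidence is thin and brands may differ, so my reading of the whole preparation will replace the provisional figure.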